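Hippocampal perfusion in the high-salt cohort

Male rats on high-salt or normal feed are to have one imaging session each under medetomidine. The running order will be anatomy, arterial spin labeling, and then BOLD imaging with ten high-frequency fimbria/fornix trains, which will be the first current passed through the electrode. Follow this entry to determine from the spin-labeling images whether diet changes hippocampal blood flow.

Perfusion maps come from subtracting images with magnetically labeled arterial blood from control images, and here all of them precede stimulation. The trains that follow do divide medetomidine-sedated male rats' sessions into those with brief and those with prolonged first hippocampal responses. The prolonged ones have larger late responses, which can distort comparisons of evoked BOLD. Nothing the trains do can alter a perfusion scan that has already finished, so combine these maps normally.

1. Realign the label and control images, because small movements can swamp the subtraction.
2. Average the pairwise differences and convert them to flow with the same model for both diets, so that values are comparable.
3. Outline the hippocampus with diet concealed, to keep expectations from shifting the boundary.
4. Take one mean flow per animal, because neighboring voxels are not independent replicates.
5. Include every technically sound map, whatever the later BOLD run shows, since dropping any would waste precision. Compare the two diet means with Welch's t test and report the estimated difference.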